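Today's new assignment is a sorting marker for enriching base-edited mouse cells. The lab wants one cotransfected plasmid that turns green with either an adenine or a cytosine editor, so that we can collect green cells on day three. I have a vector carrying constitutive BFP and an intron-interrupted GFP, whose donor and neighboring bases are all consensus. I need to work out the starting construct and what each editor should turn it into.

I should mutate both donor bases, making the first repairable by the adenine editor and the second by the cytosine editor. Either edit then leaves one mismatch between strong flanks, and that state should fluoresce well enough to sort. Neither editor has to recreate the canonical donor.

The tempting alternative is a separate single mutant for each editor. Those would already be green in many unedited cells, probably through retained U1 pairing and high plasmid load, and my collection tube would fill with cells that were merely transfected.

Before booking the sorter, I will clone a few double-mutant candidates and both predicted products of each. All get transfected without editor next to the parent, because evidence from one intron cannot guarantee mine. I want background GFP from the starting construct and strong GFP from both products.

Within one BFP gate, I will divide each editor's green percentage by that of its cloned product and note brightness. Nickase alone must stay dark. Finally, I will sequence edited plasmids and rebuild any bystander variants, since exon edits could extinguish GFP.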